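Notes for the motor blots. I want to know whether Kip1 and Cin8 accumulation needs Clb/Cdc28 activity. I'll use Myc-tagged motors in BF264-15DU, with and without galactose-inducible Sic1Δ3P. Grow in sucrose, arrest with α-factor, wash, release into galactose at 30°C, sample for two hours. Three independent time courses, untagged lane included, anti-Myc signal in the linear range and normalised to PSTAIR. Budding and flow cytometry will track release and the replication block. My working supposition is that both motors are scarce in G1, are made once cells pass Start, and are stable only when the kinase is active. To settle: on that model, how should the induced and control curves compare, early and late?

Your prediction rests on Sic1Δ3P inhibiting Clb/Cdc28 while sparing Cln/Cdc28. Induced cells should therefore pass Start and bud, but remain unreplicated. On your model they begin making both motors and then fail to keep them.

Timing is one possible concern, because galactose arrives only at release and Clb activity could get ahead of the inhibitor. However, sucrose-grown cells induce within roughly 15 to 30 minutes, generally before S phase after an α-factor release, and endogenous Sic1 covers the early interval. A substantial fraction would have to escape to obscure the difference, and your flow cytometry would show that. Budding with a sustained 1C peak is what you want.

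I also considered whether the response could be peculiar to BF264-15DU. That would require this background to have substantially different Sic1, Clb or motor degradation circuitry, which is unlikely for such core machinery. Strain differences could shift the timing or amplitude, but your comparison is within one background, and I see no reason to add another.

On your model, both curves should start low and stay together until around Start, roughly 30 to 45 minutes after release, with budding as your better clock. Both may show a small initial rise as synthesis begins. They should then separate, with Kip1 and Cin8 climbing several-fold relative to PSTAIR in the control through S phase and into mitosis, while induced cells stay at a low plateau set by synthesis and rapid turnover. The gap should be widest at roughly 60 to 100 minutes. It may narrow towards two hours as control cells leave mitosis and degrade the motors, so judge it around the control peak. If the motors instead reach control levels in budded, 1C cells, accumulation does not need Clb/Cdc28. If they stay low, that supports the requirement, though attributing it specifically to stability would take a cycloheximide chase.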